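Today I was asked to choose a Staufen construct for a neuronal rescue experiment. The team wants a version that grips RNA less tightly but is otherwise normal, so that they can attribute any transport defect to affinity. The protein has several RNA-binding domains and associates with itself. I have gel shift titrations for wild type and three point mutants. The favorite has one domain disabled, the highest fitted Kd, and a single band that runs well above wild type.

That slow band makes me doubt "otherwise normal." Disabling one domain can weaken binding yet apparently promote multimers, so a transport defect might reflect altered assembly. Before choosing, I will size mutant and wild-type complexes by gel filtration at three or more protein concentrations across their binding transitions, with RNA-only and protein-only controls. Mass that keeps climbing would suggest multimers and make that Kd merely apparent. I will pick a weaker binder whose stoichiometry matches wild type, if there is one, remembering that purified protein may assemble differently from protein in neurons.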